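In single-round HIV-1 latency reporters, a constitutive marker cassette between the tat/rev coding exons can deplete Tat and Rev. Much of env lies within this intron, so a cassette there can create artificial latency and make useful latency-reversing drugs look ineffective.

Reporters with intronic SFFV in the 89.6 backbone or EF1-α in the 454 backbone have low tat/rev RNA and reduced activity in cell lines, though the 454 LTR also favors latency. In activated primary CD4+ T cells, the intronic 89.6 design leaves most infected cells silent for over a week.

Too little Tat keeps CEM-SS cells latent. Supplying it raises active infection with intronic and downstream cassettes alike, so this rescue does not identify a placement defect. Low Rev limits reporter output after stimulation, but adding Rev alone does not reverse latency. Intron length may explain the RNA loss, though the cassette's promoter activity or sequence could also be responsible.

Results differ between labs, so check your own reporter, whatever its backbone. Transfect it beside its unmodified parent and measure spliced tat and rev RNA, together and separately, by RT-qPCR normalized to gag. If levels are similar, keep the design. If an intronic design gives much less, move the cassette downstream of the second coding exons and measure again.

In 89.6, a downstream design that also shortens the intron and lacks Nef raises the active share of infected, activated primary T cells from about a tenth to over two thirds. Its combined tat/rev RNA exceeds the parent's, although rev RNA and Vpr remain lower. Losing Nef does not change the 454 reporter's short-term latency in CEM-SS cells, but it is not established that Nef must be sacrificed.

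Dose matters too. In unstimulated CEM-SS cells, the latent fraction falls as inoculum rises, possibly because multiple proviruses supply more Tat. Added Tat or stimulation with PMA and ionomycin greatly reduces this dependence. Titrate each construct, in other cell types as well, and plot the active fraction of infected cells against total infection.

A cassette in env is still fine when it only marks transduced cells and your answer does not depend on proviral Tat or Rev. One inoculum is enough to test a drug at that infection level when you split a single infected culture between drug and vehicle.

Before interpreting silence as latency, check tat/rev RNA against the parent, move a cassette that depletes it downstream, and compare constructs at matched total infection.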